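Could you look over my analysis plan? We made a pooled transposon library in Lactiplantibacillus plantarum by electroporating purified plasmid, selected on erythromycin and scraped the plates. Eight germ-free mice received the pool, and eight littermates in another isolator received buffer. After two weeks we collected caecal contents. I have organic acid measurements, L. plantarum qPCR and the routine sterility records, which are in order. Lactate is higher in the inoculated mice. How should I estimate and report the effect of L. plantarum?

Compare the inoculated mice directly with their germ-free littermates, and report the difference as the effect of colonisation with your L. plantarum library.

That attribution needs extra checks when a library is made by conjugation, because the live E. coli donor can survive selection and colonise the mice unseen by species-specific qPCR. You electroporated purified DNA, so there was no donor to carry over, and the usual analysis applies.

1. Use your qPCR to confirm that each inoculated mouse was colonised and that the controls were negative.
2. Express each acid per gram of caecal contents, using wet or dry weight consistently. Plot individual animals, marked by cage.
3. Log-transform concentrations if they are skewed, and estimate each group difference with a 95% confidence interval. Account for shared housing by using cage means or a cage random effect.
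4. Correct for multiple testing across the panel of acids.

Give the bacterial loads and sterility monitoring alongside the lactate result. Mention that the inoculum was a mutant pool and that each group occupied one isolator.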